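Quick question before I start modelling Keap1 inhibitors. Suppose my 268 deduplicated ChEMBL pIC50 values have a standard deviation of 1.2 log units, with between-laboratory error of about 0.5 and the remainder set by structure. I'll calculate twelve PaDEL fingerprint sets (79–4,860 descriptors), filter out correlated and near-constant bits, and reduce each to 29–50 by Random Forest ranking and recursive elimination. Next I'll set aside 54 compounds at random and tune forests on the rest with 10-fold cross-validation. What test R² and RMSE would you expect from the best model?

I'd expect a test R² of roughly 0.65–0.75 and an RMSE of roughly 0.6–0.7 log units. Your total variance is 1.44 and the error contributes 0.25, so even a perfect model would average an R² of about 0.83 and an RMSE of 0.5. A forest trained on 214 compounds will fall somewhat short, and with only 54 test compounds, R² could move by about 0.1 between splits.

Could thousands of candidate bits produce that performance by chance? Some will correlate accidentally, but most of your variance really is structural, and ChEMBL sets usually contain analogue series that fingerprints recognize well. Real signal should dominate the ranking, and chance alone wouldn't get near 0.7 with this many compounds. You do select features before splitting and then pick the best of twelve, which I'd guess flatters R² by several hundredths. Splitting first and making those choices within cross-validation removes that optimism cheaply. The predictive power should be real, and the figure will describe new analogues of the series you already have.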